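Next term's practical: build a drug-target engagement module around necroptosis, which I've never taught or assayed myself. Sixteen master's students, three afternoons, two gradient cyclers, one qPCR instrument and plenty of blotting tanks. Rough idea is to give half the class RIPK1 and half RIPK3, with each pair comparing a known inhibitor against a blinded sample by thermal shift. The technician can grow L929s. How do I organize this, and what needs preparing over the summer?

I'd run a western-based cellular thermal shift for RIPK1 with Nec-1s, but give the four RIPK3 pairs purified protein. Their standard inhibitor, GSK'872, shifts the purified kinase domain but typically not RIPK3 in cells, leaving them without a positive control. Each pair needs DMSO, the known inhibitor and a blinded sample (inhibitor or vehicle).

For RIPK1, eight temperatures fit two 15-well gels per pair. On afternoon one, treat L929s at 20 µM for an hour, heat for three minutes, freeze-thaw three times, spin at 20,000 g for 20 minutes and freeze the supernatants. On the second, run gels, transfer and start the primary antibody overnight. On the third, develop, pool curves and unblind. At half a million cells per tube, you'll need about 50 million, so grow double. Stagger the pairs, since 96 tubes will swamp your cold centrifuges.

For RIPK3, use 10 µg protein in 25 µl with SYPRO Orange and 30 µM compound, heating from 25 to 80 °C at 1 °C per minute in the qPCR instrument. These pairs can melt, titrate and analyze on successive afternoons.

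Over the summer, obtain mouse RIPK3 kinase domain, validate your antibody against mouse RIPK1, run cellular melting curves from 38 to 60 °C, and choose a range your cyclers' gradients can span. Confirm each shift three times, and if RIPK3 is unconvincing or too costly, give everyone RIPK1. Freeze spare supernatants and save blot images to rescue failed runs.

Also pilot a plate assay linking engagement to survival: 10 ng/mL mouse TNF plus 20 µM zVAD-fmk kills L929s within hours, and both inhibitors should protect.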